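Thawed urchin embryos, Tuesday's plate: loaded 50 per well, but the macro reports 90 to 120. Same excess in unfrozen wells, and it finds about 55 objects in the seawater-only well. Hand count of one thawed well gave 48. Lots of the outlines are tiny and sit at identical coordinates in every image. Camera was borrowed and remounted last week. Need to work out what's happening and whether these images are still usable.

The macro is almost certainly counting dust on the camera sensor window or adapter, probably from the remount. About 55 blank objects plus 48 embryos gives 103, right in the reported range, so the images should be usable.

1. I'll check by imaging a blank field, moving the plate, then rotating the camera. Specks that stay on the same pixels throughout are on the camera, while any that shift on rotation are in the optics.
2. Before cleaning anything, I'll save several blanks at Tuesday's settings. A median projection of Tuesday's wells would also serve.
3. On copies, I'll set the minimum particle area to about half that of the smallest real embryo, rechecking the scale because the camera changed. If specks survive, I'll divide by the blank before thresholding. Simply subtracting 55 won't do, since the excess varies.
4. The seawater well should then read near zero, and five or six thawed and unfrozen wells should match hand counts within about 5%. I'll check the overlays for shrunken embryos being dropped. If agreement is poor, I'll count the saved images by hand.

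Before the next plate, I'll ask the owner about cleaning the camera with a hand blower, and keep a seawater blank in every run.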